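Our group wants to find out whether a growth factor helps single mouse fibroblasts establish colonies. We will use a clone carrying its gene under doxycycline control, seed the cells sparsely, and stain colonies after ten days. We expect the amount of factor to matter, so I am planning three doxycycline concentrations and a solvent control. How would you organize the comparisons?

Run the parental cells beside your clone at every doxycycline concentration, including zero. An inducible line can have a phenotype before induction, and comparing it only with itself conceals that effect. This happens in Arabidopsis XVE-YUC1 protoplasts, which form callus more often than wild type without inducer, probably through leaky expression. For your fibroblasts, it is a possibility to test.

1. Seed equal numbers of viable parental and transgenic cells, using the same medium and serum lot.
2. Give both the full dose series with matched solvent and timing.
3. Divide colonies by cells seeded, and compare clone with parent at each dose across independent runs.
4. Measure transcript in the solvent cultures with primers that distinguish the transgene from the native gene. Altered colony formation together with transgene transcript fits a leak, which you should confirm in a second clone.

If the uninduced clone matches its parent in expression and colony formation, and doxycycline leaves the parent unaffected, use induced versus solvent as your test. If its colony formation already differs, keep the identically treated parent as the comparator throughout.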